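A label guarantees a few properties, and your result may depend on others. Two amylase lots of equal stated activity can give resistant starch values twofold apart on the same wholemeal, possibly because something in the flour hinders one of them. The kit controls barely move.

Likewise, fluorescent gold clusters grown in albumin are slightly dimmer if the albumin has been defatted, probably because bound fatty acids alter their surroundings. In both cases, a number credited to the named ingredient belongs partly to the preparation.

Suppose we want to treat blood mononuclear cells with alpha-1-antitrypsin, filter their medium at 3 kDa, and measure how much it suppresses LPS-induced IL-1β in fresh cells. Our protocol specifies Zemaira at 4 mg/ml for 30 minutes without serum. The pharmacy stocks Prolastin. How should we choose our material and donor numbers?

Here too, one name covers two manufacturing histories, and whatever the specification omits is free to differ. As with albumin, processing matters: Zemaira's purification includes a reducing step. Borrow its effect size for Prolastin and we could mistake a product difference for failed biology.

No analogy tells you the size, so learn this. Suppression tracks, and probably depends on, the free thiol at Cys232. Thiol-rich Zemaira gives roughly a quarter to a half or more off IL-1β release, while thiol-poor Prolastin gives little or nothing, reversing the ranking for ATP-triggered release. Measure thiols per protein molecule in each lot after buffer exchange, choose thiol-rich material, and size the cohort from a pilot with that lot.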